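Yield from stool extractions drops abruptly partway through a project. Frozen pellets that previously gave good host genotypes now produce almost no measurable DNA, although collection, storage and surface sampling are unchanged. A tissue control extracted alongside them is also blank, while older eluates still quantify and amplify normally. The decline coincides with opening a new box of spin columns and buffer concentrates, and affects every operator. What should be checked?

Check first whether ethanol was added to the new wash concentrates. Without it, DNA washes off the column, which would explain the blank tissue control. A ticked lid isn't proof, so prepare fresh bottles with the labelled volume of 96 to 100% ethanol.

Next, check the binding buffer for missing alcohol or a bottle mix-up, and redissolve any precipitate by warming as directed. A faulty column lot is less likely.

To distinguish these, split one tissue lysate across old and new columns, each with suspect and freshly prepared buffers. Failure that follows the buffers or columns identifies the culprit. If everything fails, try another kit lot and fresh proteinase K, and contact the supplier.

Hold back the pellets until the control works, then re-extract everything processed since the box was opened.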